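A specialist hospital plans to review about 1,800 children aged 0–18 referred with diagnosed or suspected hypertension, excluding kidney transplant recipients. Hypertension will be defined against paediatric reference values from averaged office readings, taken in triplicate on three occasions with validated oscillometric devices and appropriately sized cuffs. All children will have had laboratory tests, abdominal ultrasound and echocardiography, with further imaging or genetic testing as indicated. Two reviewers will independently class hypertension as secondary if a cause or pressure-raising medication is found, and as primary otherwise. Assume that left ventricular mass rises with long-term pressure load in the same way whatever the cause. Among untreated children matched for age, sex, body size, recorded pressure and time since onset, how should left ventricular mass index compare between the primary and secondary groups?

My first instinct is that equal pressure for equal time should give equal ventricular mass. But the heart responds to pressure around the clock, and these children are matched on office readings. I need to ask whether the same office value means the same load in both groups.

Some children have high pressure mainly because they are in a clinic. Triplicate readings on three occasions reduce random error and some of the alerting response, but a persistent white-coat effect survives them. It is common in paediatric referrals, plausibly a third or so as a rough figure. It also won't be shared evenly. A child with normal pressure at home will usually have a negative work-up and so be classed as primary by default. That group is therefore diluted with children whose hearts carry little excess load.

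Then I think about sleep. Kidney disease, a major cause of secondary hypertension in children, often blunts the normal nocturnal fall of 10–20%, as do several endocrine causes. Losing a dip of roughly 15 mmHg for a third of the day adds about 5 mmHg to the 24-hour mean, unseen in clinic. Both effects point the same way, and together they are large enough to matter over months or years. Matching on body size and duration removes neither.

I would expect left ventricular mass index to be higher on average in the secondary group, even with an identical cardiac response to pressure, because the same office reading conceals a greater sustained load. The size of the gap can't be fixed from these details, and it would not demonstrate a direct effect of the underlying disease on the heart. I'd use 24-hour ambulatory monitoring to exclude white-coat hypertension and match on daytime and night-time pressure, after which the gap should shrink or disappear.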